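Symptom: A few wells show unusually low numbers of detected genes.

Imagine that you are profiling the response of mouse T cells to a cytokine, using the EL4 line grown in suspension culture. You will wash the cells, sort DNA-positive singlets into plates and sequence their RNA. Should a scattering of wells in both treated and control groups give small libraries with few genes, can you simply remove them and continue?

**Assessment:** Consider where the cells came from. When leukocytes are sorted from mouse blood, haemoglobin transcripts can persist in a large minority of wells despite lysis and washing. Substantial amounts can bias comparisons, which is why those experiments call for a per-well globin score and, where warranted, tests with and without it as a covariate.

EL4 cells come from a flask. The sample contains no red cells to accompany them through the sorter or to release RNA beforehand, so that concern does not apply. Scattered small libraries usually reflect ordinary failures, such as a missed deposit, a damaged cell or inefficient reverse transcription.

**Action:** Plot total counts, detected genes and mitochondrial fraction for each plate, using any no-cell wells as a guide to what a failed library looks like. Choose thresholds from those distributions and apply them equally to treated and control cells. Record how many wells each group loses, remove the failures, and run the cytokine comparison with your usual model.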